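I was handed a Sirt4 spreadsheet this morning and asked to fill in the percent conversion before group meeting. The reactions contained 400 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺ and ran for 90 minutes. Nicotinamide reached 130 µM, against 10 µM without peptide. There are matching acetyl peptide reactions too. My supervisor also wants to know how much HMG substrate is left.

My first instinct is to divide 120 by 400 and write 30%, but that assumes every NAD⁺ cleavage frees a lysine. The assumption is reasonable for the acetyl peptide. The HMG peptide, though a proper substrate, also prompts Sirt4 to hydrolyze NAD⁺ and leave the modification in place. Subtracting the 10 µM blank does nothing about this, because the extra hydrolysis needs peptide.

For today I will assume that about 40% of the release is productive. That gives 0.4 × 120 = 48 µM product, or 12% conversion, leaving 352 µM substrate. I must label these as estimates, since the factor is poorly established and our sequence could behave differently.

To get our own factor, I will rerun the reaction, stop samples at zero and 90 minutes with one volume of 0.5% trifluoroacetic acid, and measure both peptide forms by calibrated reverse-phase HPLC. Product divided by net nicotinamide from that same run will replace 0.4. Lost substrate should equal new product, and the acetyl ratio should be around 1. Otherwise I will check my standards and recovery first.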